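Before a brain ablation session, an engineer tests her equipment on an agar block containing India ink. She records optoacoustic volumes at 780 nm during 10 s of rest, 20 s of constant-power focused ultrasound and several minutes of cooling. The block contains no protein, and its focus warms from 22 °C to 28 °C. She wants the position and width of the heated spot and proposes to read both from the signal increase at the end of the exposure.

Optoacoustic amplitude is proportional to the product of the Grüneisen parameter, optical absorption and local light fluence. It therefore follows temperature as long as the last two factors hold steady.

**1. Can she trust the largest relative increase to mark the warmest point?**

Yes. That reading can fail when brain coagulates, because scattering rises and probably reduces the light inside the lesion. The focal trace then bends downward in mid-sonication, and damage must be sought as an interrupted heating curve in concentric shells. Her block has no protein to coagulate, and agar does not melt at 28 °C. Its optical properties stay essentially constant, so she can proceed as proposed.

**2. Which steps give the position and width?**

First, she takes the median of the resting frames as the baseline B for every voxel and excludes voxels where B is barely above noise. Second, she averages the final few sonication frames to obtain S and maps (S − B)/B, which cancels fixed differences in illumination and ink concentration. Third, she smooths the map lightly and records the coordinates of its peak. Fourth, she draws profiles through that peak along and across the beam and measures each full width at half maximum. Finally, she reports these as the widths of the warm region at 20 s, since heat diffusion makes it broader than the acoustic focus.

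**3. How can she verify the result, and does it carry over to brain?**

The central trace should rise or level off until the power stops, then return to baseline. Distant gel should stay flat, and a second run should give the same map. Passing these checks says nothing about how a lesion will look. The downturn in coagulating brain has not been seen consistently across laboratories, so she should compare full time courses with histology when she moves to tissue.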